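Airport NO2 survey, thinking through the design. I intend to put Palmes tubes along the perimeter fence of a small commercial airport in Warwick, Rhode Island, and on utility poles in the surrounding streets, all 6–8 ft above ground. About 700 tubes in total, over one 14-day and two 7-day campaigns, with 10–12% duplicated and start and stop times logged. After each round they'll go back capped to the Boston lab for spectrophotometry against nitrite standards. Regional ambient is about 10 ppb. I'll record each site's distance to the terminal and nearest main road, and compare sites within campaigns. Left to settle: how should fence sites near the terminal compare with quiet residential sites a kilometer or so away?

A Palmes tube samples roughly 70 mL of air per hour, so a week at 10 ppb collects about 0.2 µg of NO2. Could pickup during preparation or the Boston trip rival that? Capped tubes normally gain only a small fraction of it, roughly 1 ppb equivalent or less, and half that for a 14-day exposure. Fence and residential tubes also share preparation and transport, so any background cancels in a within-campaign difference. Routine blanks will cover the absolute values, and the duplicates will show the scatter.

The terminal concentrates cars, shuttles, ground equipment and taxiing aircraft. Their NO2 dilutes substantially over a few hundred meters, so little of the increment should remain a kilometer away. Wind will shift the pattern between campaigns, and homes beside main roads may match the fence, but averaging many sites should resolve a modest contrast.

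I expect quiet residential sites to sit near or slightly below the regional 10 ppb, and fence sites near the terminal to average higher by roughly 2–5 ppb.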